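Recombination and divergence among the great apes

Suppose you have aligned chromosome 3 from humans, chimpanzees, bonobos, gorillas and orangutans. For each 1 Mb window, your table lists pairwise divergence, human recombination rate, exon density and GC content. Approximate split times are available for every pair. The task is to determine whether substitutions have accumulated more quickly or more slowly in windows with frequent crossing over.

The answer can change sign with the region analyzed. Ape chromosome ends recombine heavily and diverge roughly 5% faster, enough to conceal a negative relationship in between.

1. Draw divergence profiles for successively deeper splits and locate the terminal upturns.
2. For each pair, compute the covariance of divergence with recombination over the entire chromosome and over its middle half. Move the cutoff around the upturns to test the sign.
3. Plot both sets against split time. Each slope estimates twice the covariance between substitution rate and recombination.
4. Repeat with exon density, for which constraint predicts a decline, and ask whether exons or GC content explain the recombination trend.
5. Bootstrap the same genomic blocks for all pairs, since pairs spanning one ancestral node are nearly duplicates.

Report the two regions separately. An interior covariance that grows more negative suggests that purifying selection lowers substitution more effectively where recombination is high. Trimming does not exclude mutation rate variation or remove all gene conversion. Support across laboratories is mixed, so verify the pattern chromosome by chromosome.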